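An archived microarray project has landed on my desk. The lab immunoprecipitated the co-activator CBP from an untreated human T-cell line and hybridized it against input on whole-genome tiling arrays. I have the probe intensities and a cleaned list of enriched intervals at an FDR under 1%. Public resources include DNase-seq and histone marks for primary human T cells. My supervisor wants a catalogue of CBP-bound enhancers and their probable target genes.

First I must intersect the intervals with the primary T-cell DNase regions, keeping only those whose most enriched window of about 250 bp directly overlaps one. CBP occupies open chromatin, and a map from the same lineage should serve.

Reading a ChIP on arrays doesn't turn significance into proof of binding. Closed-region calls are likely to fail retesting and to be mostly distal, so accepting everything would give me spurious enhancers with spurious targets.

I'll save the rejects, count promoter and distal losses separately, and compare the overlap with 1,000 size-matched random sets from the tiled sequence. Heavy losses would make me question the antibody or the map.

Support for this filter is limited and comes from sequencing, and some true sites will go, so I want my own check. I'll request qPCR in two independent ChIPs on 10 to 15 random regions each from kept calls, rejected calls, and open regions without calls. Bound means an input-normalized level at least twice the mean of two negative regions. If rejects often pass, I'll reconsider.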